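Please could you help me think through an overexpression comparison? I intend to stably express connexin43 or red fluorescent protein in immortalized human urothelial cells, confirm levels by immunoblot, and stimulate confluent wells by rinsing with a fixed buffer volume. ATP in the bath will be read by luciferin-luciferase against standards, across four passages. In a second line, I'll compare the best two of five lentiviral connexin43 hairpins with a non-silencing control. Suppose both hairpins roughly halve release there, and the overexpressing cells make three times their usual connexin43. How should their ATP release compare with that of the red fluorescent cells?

Let's begin with what makes the light. Luciferase responds to ATP in the bath, whatever route it took, so we are measuring release through connexin43 hemichannels, other channels, vesicles and damaged cells, minus whatever surface enzymes have degraded. If connexin43 contributed nothing, we would still see ATP after a rinse, but neither knockdown nor overexpression should shift it much.

Could rinse damage swamp the signal? Cells hold millimolar ATP, so a few ruptured ones can matter. But we are giving confluent wells the same rinse, and two different hairpins both halve release. For damage to explain that, both would have to make the cells similarly harder to injure. A substantial connexin43-dependent component is the simpler reading.

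Could the extra protein fail to add release? The immunoblot counts all connexin43, including protein inside the cell or docked in gap junctions, and our knockdown evidence comes from another line. To erase the effect, though, nearly all the extra protein would have to miss the working hemichannel pool, or another step would have to be limiting. Both lines are urothelial, threefold expression is moderate, and a rinse releases only a small share of cellular ATP. These considerations make the size of the increase uncertain without giving us good reason to doubt its direction.

Now we can put rough numbers on it. If control release is 1 and about half depends on connexin43, tripling that half gives 0.5 + 1.5 = 2. Incomplete knockdown would mean that we have underestimated the dependent share, while inefficient delivery to the surface would reduce the gain.

We should expect the overexpressing cells to release more ATP than the red fluorescent cells, with about twofold as a rough guide. A somewhat smaller rise would still fit, and we shouldn't require threefold release from threefold protein.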